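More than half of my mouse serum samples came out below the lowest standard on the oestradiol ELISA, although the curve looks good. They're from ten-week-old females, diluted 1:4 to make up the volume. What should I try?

Most likely your samples really are below the kit's range. Cycling mice typically have oestradiol from a few pg/mL to a few tens, and diluting fourfold turns a 10 pg/mL bottom standard into a 40 pg/mL limit.

Try neat serum, in single wells if necessary, using a small-volume assay that quantifies down to about 3 pg/mL. Direct ELISAs are unreliable at these levels, though, so if oestradiol is a key endpoint, I'd send samples to a lab with an ultrasensitive LC-MS/MS method. They often need around 200 µL.

Serum interference is the other possibility. Before using more samples, run a pool neat, at 1:2 and at 1:4, with and without a mid-curve spike. Recovery of 80 to 120% points to simple lack of sensitivity. If recovery is poor, extract with ten volumes of diethyl ether, dry and redissolve in assay buffer. Extracting pooled serum into a smaller volume also concentrates it, though each pool counts as one replicate.

Next time, collect terminal blood and stage the cycle by vaginal cytology, since levels peak around pro-oestrus. Weigh the uterus as a fallback measure of oestrogen exposure. Report your current low values as below the quantification limit, because dropping them biases the means upwards.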